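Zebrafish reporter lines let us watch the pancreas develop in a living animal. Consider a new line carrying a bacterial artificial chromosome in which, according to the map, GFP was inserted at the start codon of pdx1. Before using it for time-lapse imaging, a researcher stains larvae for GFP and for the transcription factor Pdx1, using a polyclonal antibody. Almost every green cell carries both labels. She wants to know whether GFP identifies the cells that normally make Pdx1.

Such overlap can arise in two ways. The reporter may be faithful, or the construct may retain a short piece of pdx1 in frame with GFP. If the antibody binds that piece, every green cell stains, including cells that never make native Pdx1. Nobody knows how common such constructs are, so check your own.

Compare single confocal planes from carriers and noncarrier siblings, raising the gain to reveal dim nuclei. Pdx1 should be mainly nuclear, and cytoplasmic staining that traces GFP is a warning. Next, amplify genomic DNA from the 5′ untranslated region into GFP, sequence and translate it, and compare any native residues with the immunogen. If there is a fusion, express it in cultured cells and stain them alongside cells expressing plain GFP.

If the antibody binds the fusion, set the overlap aside and use an independent marker such as insulin. In noncarriers, divide the number of cells positive for both Pdx1 and insulin by all Pdx1 cells, and separately by all insulin cells. Repeat with GFP in age-matched carriers, including a stage when the native pattern shifts. Matching fractions support agreement between populations, though not cell by cell.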